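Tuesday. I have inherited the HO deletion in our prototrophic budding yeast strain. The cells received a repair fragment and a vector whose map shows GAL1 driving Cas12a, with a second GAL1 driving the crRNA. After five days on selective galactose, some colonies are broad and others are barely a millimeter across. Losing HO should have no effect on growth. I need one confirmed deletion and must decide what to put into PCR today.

A neutral deletion makes me want the healthiest colonies, but that map lists GAL1 twice. Recombination between the copies tends to give large colonies that are seldom edited, presumably because the marker survives and the cutting system does not. Cells with the whole vector still pay for nuclease expression and repair, however neutral the deletion. I will therefore take twelve well-separated small colonies and note their sizes before restreaking. Smallness only improves my odds, so I will amplify from outside the donor arms and sequence clean deletion products.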